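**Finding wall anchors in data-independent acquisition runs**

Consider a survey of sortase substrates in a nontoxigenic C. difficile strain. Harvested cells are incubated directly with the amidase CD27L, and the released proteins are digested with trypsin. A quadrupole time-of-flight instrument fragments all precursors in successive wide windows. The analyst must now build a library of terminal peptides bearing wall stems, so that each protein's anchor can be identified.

A library built from the enzyme's annotation would start every stem at L-Ala. Yet CD27L digests of intact cells can contain stems starting at D-Glu. The software may still report an excellent match, because a tetrapeptide lacking its first alanine has the formula of an untrimmed tripeptide.

End each peptide at its sorting threonine and enter stems both with and without L-Ala, including dimers. Give priority to trimmed additions of 372.164, 301.127, 358.149 and 673.292 Da. The first most likely represents D-Glu, meso-diaminopimelate and a terminal D-Ala.

Score the competing orders on their distinguishing fragments. Loss of 129.043 Da with alanine retained, leaving y ions shifted by 243.122 Da, places Glu first. Loss of 89.048 Da places Ala last. The untrimmed isomer should lose 71.037 and 200.080 Da. Demand several consistent ions that the protein's residues cannot account for, and reacquire with narrow isolation if related anchors coelute.

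Evidence for trimming is limited, so verify each protein separately. Whether CD27L or cellular hydrolases are responsible is unknown, and digesting purified, enzyme-free walls would test this.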